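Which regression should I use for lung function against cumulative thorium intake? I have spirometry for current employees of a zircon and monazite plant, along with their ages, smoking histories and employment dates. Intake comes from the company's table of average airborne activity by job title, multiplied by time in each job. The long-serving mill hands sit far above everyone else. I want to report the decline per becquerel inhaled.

Validate the intakes before fitting. Job averages can run severalfold low for your mill hands, which would inflate the decline per becquerel.

Verify coarse-dust sampler efficiency, variation within jobs and breathing rates. Where thorium should be detectable, obtain repeated 24-hour urines from long-serving workers for ICP-MS, ideally with lung counts. Subtract unexposed controls' values, then divide by the ICRP Type S prediction for 1 Bq/day over each person's service. Compare these daily intakes with air estimates for matching years.

Investigate persistent gaps, reassess those individuals, and show how the slope changes. Don't rescale everyone by a borrowed ratio.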